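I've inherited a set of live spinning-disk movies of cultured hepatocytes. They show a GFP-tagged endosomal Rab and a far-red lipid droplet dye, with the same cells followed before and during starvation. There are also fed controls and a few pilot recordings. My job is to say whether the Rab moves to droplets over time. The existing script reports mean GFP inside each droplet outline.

These movies record a protein riding on endosomes, which cannot enter a droplet's oily core. Arriving vesicles would stop outside the dye outline, so the script could stay flat during real recruitment. Dividing by a surrounding annulus could even make the curve fall.

I'll first inspect line scans in fed and starved cells, early and late. If GFP peaks beside the dye, I need proximity for every frame.

After median filtering, top-hat filtering and thresholding, I'll count droplet (m), Rab (p) and union (u) pixels in sliding windows. I'll average min(m/p, p/m) × (m + p)/(2u) wherever both signals occur, fixing window size on the pilots and comparing independent sessions.

Bleaching and shrinking droplets could alter my masks, so I'll vary thresholds and track excluded windows. I can't assume this sparsely tested index transfers to droplets. I'll therefore also measure vesicle-to-droplet distances against positions shuffled within the same region, which helps account for crowding. Even a convincing increase won't tell me that the two touch.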